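I could easily read one symmetrical size-exclusion peak as pure antibody fragment, and I'd be wrong. When the starting material is bovine plasma, light-chain species of nearly the same size can travel inside that peak. It takes a high-resolution gel to expose them.

My phage reading is similar. A stock with one density and one particle shape can contain two phages, which remain together through plaque picking for unknown reasons. Sequencing distinguishes them. Both purity tests are blind to the difference that matters.

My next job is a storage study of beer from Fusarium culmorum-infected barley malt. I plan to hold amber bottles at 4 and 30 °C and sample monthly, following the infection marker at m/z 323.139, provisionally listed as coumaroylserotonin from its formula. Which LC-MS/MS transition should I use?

My label also hangs on one shared property, so a different molecule could be wearing it. Formula is my equivalent of peak position or particle shape, though I may have a substitute instead of a mixture. With coumaroylserotonin's transition I could spend months missing the marker.

In this beer the feature isn't that compound, for all its spectral resemblance and its rise with serotonin. It gives cinnamoyl at 131.050 instead of 147.044, putting the extra oxygen on the amine half. I'll optimise 323.1 → 131.05 on the beer extract, confirm that spiked coumaroylserotonin elutes separately at 147.04, and express each month's response relative to a frozen starting aliquot.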